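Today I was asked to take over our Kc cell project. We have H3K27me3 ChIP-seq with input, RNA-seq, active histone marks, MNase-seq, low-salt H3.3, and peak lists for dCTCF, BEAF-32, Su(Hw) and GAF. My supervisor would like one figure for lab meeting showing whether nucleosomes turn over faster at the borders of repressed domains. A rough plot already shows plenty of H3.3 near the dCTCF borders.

The first thing I notice is that nothing on this list measures turnover. H3.3 usually tracks it, but its level mixes variant choice with residence time. At dCTCF borders the shortcut can give the opposite answer, with H3.3 high and incorporation of new histones below the local background. I therefore need to ask for CATCH-IT in our Kc cells before promising this figure.

Meanwhile, I can prepare the coordinates. I will count H3K27me3 in 200 bp bins and normalize to input. With L and R as the means on each side, kept above zero by a floor, my score is T = (L − R)/√min(L, R). I will call candidates using 4 kb flanks and a threshold from random resampling of bins, then take the bin in each where |T(4 kb) × T(600 bp)| is greatest. I should inspect a few to be sure our transitions are sharp enough.

Next I will flip the borders so that euchromatin is always on the right, and check that RNA and active marks are higher there. I will sort them by which proteins bind within 1 kb, since a pooled curve could bury opposing trends. Each protein's sites away from borders get their own panel.

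Every panel needs H3.3, labeling and MNase density. I expect the H3.3 maximum roughly 200–600 bp into euchromatin, and my answer is whether labeling at that spot lies above or below its flanks. Both tracks should climb at GAF sites, and I will question the assay if they do not. If labeling dips, I must see whether nucleosome depletion accounts for it.

Should lab meeting come first, the slide will say "H3.3 enrichment at domain borders," with no hint of faster exchange. I will mention that existing labeling favors locally slower turnover at dCTCF borders. That is only an average from one fly line, so I will claim no effect size and nothing about single borders or how they form.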